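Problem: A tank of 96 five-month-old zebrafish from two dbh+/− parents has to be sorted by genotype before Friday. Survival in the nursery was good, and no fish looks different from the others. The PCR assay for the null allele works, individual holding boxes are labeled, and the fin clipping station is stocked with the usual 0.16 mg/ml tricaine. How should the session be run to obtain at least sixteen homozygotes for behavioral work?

Remedy: Replace the bath with 0.08 mg/ml tricaine before netting anything. Adult dbh homozygotes often die after the usual concentration but survive half of it, and you cannot pick them out by eye. Trying full strength on a few fish is a poor test, because three in four are not homozygous and their recovery will falsely reassure you.

1. Add 10 ml of buffered 4 mg/ml stock to 490 ml of system water.
2. Immerse fish singly, allowing extra time. Clip when balance and the tail pinch response are gone but the gill covers still beat regularly.
3. If a fish keeps responding, let it recover unclipped and consult your veterinarian. Leave the bath strength unchanged.
4. Transfer clipped fish immediately to clean water, flushing the gills if breathing weakens. Watch them recover, and look again that evening and next morning.

Check: Expect 24 homozygotes, give or take about four. The lower dose rests on one laboratory's experience, so genotype any casualties. Losses mainly among homozygotes implicate the procedure.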